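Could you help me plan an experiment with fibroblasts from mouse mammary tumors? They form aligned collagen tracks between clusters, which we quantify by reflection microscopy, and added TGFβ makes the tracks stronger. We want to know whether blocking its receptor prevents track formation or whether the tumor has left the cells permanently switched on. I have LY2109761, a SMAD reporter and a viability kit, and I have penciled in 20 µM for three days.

Titrate the inhibitor against track formation, and include gels that receive inhibitor but no TGFβ. Your proposed dose can itself induce remodeling through MEK–ERK, although about 2 µM suppresses it. Your reporter and kit would look reassuring at either dose, so you could mistake a drug response for permanent activation. This behavior is known from limited work in human dermal cells, and yours need their own curve.

1. Prepare vehicle and 0.25, 0.74, 2.2, 6.7 and 20 µM, with identical DMSO no higher than 0.2%.
2. Wait 90 minutes, add TGFβ to half the gels at each dose, and image on day three.
3. Express each reduction in track signal as a fraction of the increase caused by TGFβ alone. Look for inhibition that fades at higher doses, and for drug-only gels that exceed vehicle.
4. Keep the lowest dose that suppresses tracks and the reporter without killing cells or elevating phospho-ERK relative to total ERK.

If tracks return at the top, lower the dose before interpreting them. A MEK inhibitor cannot identify their source, because it blocks TGFβ-induced remodeling as well.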